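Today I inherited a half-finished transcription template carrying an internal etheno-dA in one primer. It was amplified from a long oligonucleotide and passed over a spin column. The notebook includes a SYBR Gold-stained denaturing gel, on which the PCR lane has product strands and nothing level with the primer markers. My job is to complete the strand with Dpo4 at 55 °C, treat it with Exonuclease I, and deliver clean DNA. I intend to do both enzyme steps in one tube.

Is there any reason to separate them? There would be if primers were left over. Dpo4 keeps working at 37 °C, where free primers can pair briefly and be extended into dimers that Exonuclease I cannot digest. With visible primers, or no gel to consult, I would remove the polymerase and dNTPs on a column first.

But this material has been examined on a denaturing gel with a sensitive stain, and the primer position is empty. Dpo4 has essentially nothing to make dimers from, so an additional column would only cost DNA. The starting template was an oligonucleotide, so there is no plasmid to remove either. I will keep to one tube.

Once the fill-in has cooled, I will add Thermolabile Exonuclease I at 0.5 µl per 100 µl and allow 4 minutes at 37 °C. I will park it on ice while the block warms, inactivate at 80 °C for 1 minute, and column-purify, washing twice and eluting in 10 mM Tris-HCl, pH 8.0. The routine native and denaturing gels will go with the handover.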